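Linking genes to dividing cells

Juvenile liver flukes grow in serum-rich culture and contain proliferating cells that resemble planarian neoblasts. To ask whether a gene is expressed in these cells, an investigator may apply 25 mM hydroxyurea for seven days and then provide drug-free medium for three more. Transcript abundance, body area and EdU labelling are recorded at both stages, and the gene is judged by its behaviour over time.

It is tempting to require expression to fall and then rebound. After this exposure, however, body growth can resume while EdU-positive nuclei remain scarce, so a true neoblast transcript should stay low. Divide each readout by its age-matched untreated control, and favour genes that fall and remain down with EdU and markers such as nanos. Require a rebound only at a dose shown to let labelling return. The evidence covers just this regimen and predicts transcripts from cell counts, so check proliferation directly with a final 24-hour EdU pulse.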